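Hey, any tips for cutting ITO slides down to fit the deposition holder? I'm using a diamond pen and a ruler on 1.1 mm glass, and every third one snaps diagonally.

Swap the diamond pen for a carbide wheel glass cutter, and get a pair of running pliers if you can. Pens tend to leave a ragged scratch on 1.1 mm glass, whereas a wheel makes a continuous crack for the break to follow. An inexpensive stained glass cutter is fine.

Find the coated face with a multimeter and lay it down on lint-free tissue over a hard, flat surface. Put tape under the ruler to stop it slipping, and allow for the offset between the wheel and the ruler. Score once, from edge to edge, with the cutter upright and steady, moderate pressure. You want a soft hiss and a fine line. White, crunchy chips mean too much force, and retracing creates competing cracks.

Snap it straight away, wearing safety glasses and gloves. Center the padded pliers on one end of the score, scored face up, and squeeze gently. Without pliers, line the score up with the edge of a spare slide underneath and press down evenly on the overhang. Strips narrower than about 5 mm are troublesome, so break pieces near the middle where possible.

Your failed pieces can tell you what went wrong. If the crack leaves the line where the scratch fades, the score skipped. If it leaves a good score, you probably twisted while snapping. Practice on a few plain microscope slides, and test one in the holder before cutting the ITO, aiming for about 0.5 mm of clearance.

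Afterward, scratch an asymmetric mark on the bare face so you can tell the sides apart. Rinse off the chips before wiping anything, then sonicate for 5 to 10 minutes each in dilute detergent, water and isopropanol. Cutting dry saves having to remove oil.

If you need dozens of pieces or a tight fit, order them precut or ask a cleanroom to run them through a dicing saw.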